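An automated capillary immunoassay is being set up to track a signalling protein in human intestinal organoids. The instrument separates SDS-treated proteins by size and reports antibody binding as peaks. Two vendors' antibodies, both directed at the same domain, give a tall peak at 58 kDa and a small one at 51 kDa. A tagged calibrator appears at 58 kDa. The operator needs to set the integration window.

Most people would integrate the tall peak. Yet height reflects abundance multiplied by antibody response, so a plentiful off-target shared by both antibodies can dominate. Likewise, calibrator position equals untagged position plus a tag shift, which can exceed the tag's mass. Matching the calibrator can therefore mean running above the target.

Removing the target distinguishes these possibilities, because its own signal must fall. Run equally loaded control and verified knockdown organoids, add an antibody against another domain, and include untagged protein. Assess both peaks, and integrate the one that shrinks with every antibody and matches the untagged position.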